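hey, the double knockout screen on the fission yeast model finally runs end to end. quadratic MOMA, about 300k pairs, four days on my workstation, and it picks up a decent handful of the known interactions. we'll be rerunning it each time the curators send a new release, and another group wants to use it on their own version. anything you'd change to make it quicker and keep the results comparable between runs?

Yes, I'd cut redundant solves and standardise the wild-type reference and distance measure first. You're averaging just over a second per pair, so getting below a day is plausible. In order, I would:

1. Make the reference unique. FBA and even pFBA can return different fluxes at the same optimum, which changes MOMA's answers. Fix growth at its optimum, minimise the sum of squared fluxes, and save that vector. Before squaring, multiply each flux by its reaction's summed absolute coefficients, so equation scaling cancels. Release the growth constraint before screening, and regenerate the reference for each release.
2. Make the distance independent of scaling too. Multiplying an equation through by a constant changes its weight in either MOMA form, so equivalent models can disagree on lethality. Instead, minimise summed absolute changes in metabolite turnover (MiMBl): split reversible reactions, then sum coefficient times flux over each internal metabolite's producers. Check for tied growth values and simultaneous forward and backward flux. Better accuracy isn't guaranteed, so compare recovery of your known interactions.
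3. Solve each distinct set of disabled reactions once. Evaluate the gene rules with both genes removed, so you keep isozyme pairs, and ignore blocked reactions.
4. Reuse the singles. If a single mutant's solution already has zero flux through everything the double disables, it is also an exact solution for the double. You can also skip genes whose deletion gives zero growth in FBA.
5. Build the problem once per worker, then change and restore only the bounds. Calling COBRApy's moma function for each pair rebuilds it every time. Use Gurobi or CPLEX if available, with one single-threaded worker per core, and save results in chunks.
6. Pin the environment and record the model checksum, medium, solver tolerances and cutoffs. Save raw growth, solver status and the interaction score (double fitness minus the product of the singles), keeping failed solves distinct from lethals.
7. Compare releases by systematic gene ID, and flag changes to gene rules, biomass and stoichiometry. Even lumping reactions changes either distance while leaving FBA growth intact.

Before switching, check the faster code against the current code on a few thousand pairs using the same reference and objective, including your known interactions. Give the other group that test set, with its model and expected results for your final objective, to run before trying their own version.

If you keep quadratic MOMA and it's still too slow, prescreen with linear MOMA at a generous cutoff and confirm with quadratic, using your completed run to measure how many hits that would lose.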